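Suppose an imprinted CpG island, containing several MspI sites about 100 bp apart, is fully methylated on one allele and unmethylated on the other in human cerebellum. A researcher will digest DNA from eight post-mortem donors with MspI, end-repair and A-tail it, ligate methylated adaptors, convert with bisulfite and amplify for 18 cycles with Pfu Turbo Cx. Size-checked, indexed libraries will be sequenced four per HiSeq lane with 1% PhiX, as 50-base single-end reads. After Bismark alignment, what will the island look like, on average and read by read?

MspI cuts CCGG regardless of CpG methylation, so both alleles yield the same fragments of about 100 bp. After conversion and PCR, CpG cytosines read as C on the methylated allele and T on the other. Each read comes from one molecule, and 50 bases stop short of the cytosine filled in during end repair.

Nearly every read begins CGG or TGG, and 1% PhiX adds little diversity, so could poor base calling distort the result? It can cost yield and quality, especially on a crowded lane. To change the pattern, though, it would have to remove one allele preferentially or swap C and T throughout the reads. Both alleles share the lane and its losses, and the internal CpGs are read in later, more diverse cycles. The likely cost is some depth.

The island will therefore average roughly 50% methylation in each donor, with some scatter from sampling and PCR. Read by read it will be bimodal, with about half methylated at essentially every CpG, half at essentially none, and few mixed.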